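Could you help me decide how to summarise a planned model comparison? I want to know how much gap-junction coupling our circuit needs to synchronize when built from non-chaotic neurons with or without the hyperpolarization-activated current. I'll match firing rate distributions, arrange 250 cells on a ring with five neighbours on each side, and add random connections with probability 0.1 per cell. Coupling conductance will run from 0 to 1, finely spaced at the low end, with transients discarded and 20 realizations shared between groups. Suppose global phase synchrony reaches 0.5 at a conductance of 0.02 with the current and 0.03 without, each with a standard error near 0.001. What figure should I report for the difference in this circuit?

Let's sit inside one neuron. It feels ten neighbours, and occasionally a shortcut, pulling on its voltage each cycle. The hyperpolarization-activated current changes how it responds to those pulls. It could also help simply by changing firing rates, but we have matched those distributions, and any further shift caused by coupling is part of the effect. With transients discarded, we are measuring settled behaviour.

Could having only 250 cells create the gap? Unrelated phases would give a synchrony of roughly 1/√250, or 0.06, far below our 0.5 criterion. Size and the particular 25 or so shortcuts can move the crossings, but both groups share the same wiring, and the gap is about seven standard errors. A larger ring might give different thresholds, but our question concerns this circuit.

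We should report that the current lowers the conductance needed to reach 0.5 synchrony by 0.010, from 0.030 to 0.020, which is about one third less coupling. Treating the errors as independent gives a standard error of about 0.0014 and a rough 95% interval of 0.007 to 0.013. Because the realizations are shared, we should calculate the final interval from the 20 paired differences and state it for this 250-cell network.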